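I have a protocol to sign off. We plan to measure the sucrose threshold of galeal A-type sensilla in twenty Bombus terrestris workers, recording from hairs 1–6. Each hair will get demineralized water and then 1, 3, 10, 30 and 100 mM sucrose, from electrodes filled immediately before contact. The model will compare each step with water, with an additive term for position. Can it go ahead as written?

Most people would ask about evaporation concentrating the stimulus, but filling just before contact keeps that small. What holds my attention is that everything is scored against one condition presumed to do nothing. If that condition produces the response itself, I only measure how far the treatment outdoes it. Antiviral coatings can fail tests this way, because bare steel removes so much virus during long wet contact that a good coating hardly improves on it.

My bare steel is water on hairs 4–6, which fire more to it than hairs 1–3 do. That affects half the planned recordings. Sugars such as lactose switch this firing off above about 10 mM, just where I expect the threshold. Assuming that sucrose does the same, my difference from water equals sugar spikes gained minus water spikes lost. I could dismiss a concentration that the neuron really detects, though I can't say how far the threshold would move.

Could I rescue those hairs afterward? Their water spikes can't be sorted from the main sugar neuron's, and may come from the same cell. The position term applies one offset at all concentrations, as blank subtraction does, while this background varies.

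I'll send the protocol back with these changes. We confirm the quiet positions with a water pilot, then record hairs 1–3, counted from the tip, in every bee. We keep each hair's counts separate, nested within bee, and report the lowest step that exceeds water after multiplicity correction, alongside the step below.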